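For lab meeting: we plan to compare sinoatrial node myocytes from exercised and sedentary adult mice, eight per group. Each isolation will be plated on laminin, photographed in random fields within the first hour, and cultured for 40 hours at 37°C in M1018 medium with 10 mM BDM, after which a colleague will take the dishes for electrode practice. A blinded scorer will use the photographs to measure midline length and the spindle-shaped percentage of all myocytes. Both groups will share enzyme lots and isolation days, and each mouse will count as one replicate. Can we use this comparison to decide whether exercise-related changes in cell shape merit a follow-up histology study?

Let's start with when the measurement happens. Adult myocytes remodel in culture, and BDM affects contraction and has other targets, so 40 hours in that medium could alter shape. But our data are photographs from the first hour. Nothing that happens afterward, including the electrode practice, can change them.

Next we have the isolation itself. Digestion can shorten or round cells, and its harshness varies between preparations. Sharing enzyme lots and isolation days spreads that variation across both groups, while random fields and blinded scoring keep us from favoring attractive cells. We could still imagine exercise changing the matrix, and hence which cells are released, or dissection margins changing how many atrial cells enter the denominator. Those possibilities would matter if we were claiming that the spindle-shaped percentage equals that in the intact node. We are only deciding whether to look at the intact node, and histology is the appropriate way to find out whether a difference exists there.

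Then we count replicates. Cells from one animal are correlated, but treating each mouse as one observation handles that. With eight per group, we have about 80% power for a difference of 1.5 between-mouse standard deviations. That suits a screen for a sizable change, and the confidence intervals will show how much room remains for a subtler one. The readouts also fit the question: midline length accommodates curved cells, and the spindle-shaped percentage captures a shift in the mix of shapes.

None of these risks is serious enough to undermine the decision we want to make. We can go ahead as planned and use the comparison to judge whether histology is worthwhile.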